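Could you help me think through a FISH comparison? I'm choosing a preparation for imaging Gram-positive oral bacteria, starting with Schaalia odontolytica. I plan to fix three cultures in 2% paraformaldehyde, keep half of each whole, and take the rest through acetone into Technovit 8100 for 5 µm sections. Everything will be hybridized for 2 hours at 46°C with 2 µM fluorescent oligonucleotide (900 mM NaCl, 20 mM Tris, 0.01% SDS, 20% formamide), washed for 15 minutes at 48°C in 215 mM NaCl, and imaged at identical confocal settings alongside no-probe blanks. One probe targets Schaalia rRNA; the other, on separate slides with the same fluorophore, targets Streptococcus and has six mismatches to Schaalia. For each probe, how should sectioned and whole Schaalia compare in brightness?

Brightness depends on how much rRNA a cell contains, whether the probe can reach it, and whether the duplex survives the wash. Splitting each culture matches the starting rRNA content, so the comparison is mostly about access.

Schaalia has a thick Gram-positive wall, and paraformaldehyde fixation without lysozyme or another permeabilizing step tends to leave such cells poorly and unevenly accessible. Your whole cells will probably be a mixture of some bright cells and many dim ones. Sectioning cuts through the wall of cells at the faces, giving the probe a direct route in. Acetone and embedding may also help the uncut cells, although that is less certain. The resin itself is hydrophilic, and 2 hours is ample for a short oligonucleotide to cross a few micrometres of it. A cut cell does lose some volume, so compare mean intensity within cell outlines, after subtracting each preparation's own blank.

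Could better access also raise the Streptococcus probe's signal? It would need something to bind once inside. Six mismatches in a typical probe of about 18 to 20 bases destabilize the duplex far too much for it to persist in 20% formamide at 46°C and through your matched wash. Opening the cell does not change that. Any autofluorescence added by the resin or processing will appear in the no-probe blanks.

With the Schaalia probe, expect sectioned cells to be brighter on average than whole cells, with a larger fraction clearly labelled and the strongest gain at the cut faces. The size of that gain will have to come from your measurements. With the Streptococcus probe, expect both preparations to stay at or near their blanks, with no meaningful difference between them.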